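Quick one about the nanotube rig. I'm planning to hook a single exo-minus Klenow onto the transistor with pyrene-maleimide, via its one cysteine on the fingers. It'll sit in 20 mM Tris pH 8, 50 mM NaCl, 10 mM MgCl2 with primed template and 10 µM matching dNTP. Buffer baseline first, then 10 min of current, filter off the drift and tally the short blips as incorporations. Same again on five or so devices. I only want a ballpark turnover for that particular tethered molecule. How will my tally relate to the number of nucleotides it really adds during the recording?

The natural reading is one blip per nucleotide, since the fingers close once in each catalytic cycle and move charge near the tube. You're really counting closures, though, so any that reopen without chemistry would inflate the tally, while those too brief to resolve would shrink it. To spoil a ballpark, either would have to dominate. With matching dNTP and Mg2+, Klenow's closures are largely productive, and events lasting roughly a millisecond are resolvable with ordinary amplifiers. Your buffer baseline will expose devices that blip by themselves. So expect roughly one-to-one, perhaps within twofold. The tally divided by 600 seconds gives that molecule's average turnover, including pauses and waits for fresh template.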